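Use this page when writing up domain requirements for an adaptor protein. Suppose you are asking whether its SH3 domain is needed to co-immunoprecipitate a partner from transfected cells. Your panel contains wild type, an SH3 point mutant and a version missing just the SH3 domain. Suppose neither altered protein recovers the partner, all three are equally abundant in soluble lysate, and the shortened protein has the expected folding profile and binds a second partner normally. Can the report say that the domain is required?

Yes, it can say so for this assay. Caution is needed when the claim rests only on a point mutant or a bare core. For example, overexpressed DTX2 lacking its WWE domains binds and monoubiquitylates a tankyrase fragment in HEK293T cells, although its WWE point mutant fails to induce that modification. Your panel already includes a folded protein missing only the domain, and it agrees with the point mutant. Complete the ordinary write-up.

1. Record the deletion boundaries from the sequenced plasmid. This shows readers that the neighbouring regions remain, so their loss cannot explain the failure.
2. Present wild type, point mutant, deletion and empty vector from the same experiment. Wild type shows that the assay worked, and empty vector shows how much partner comes down without the adaptor.
3. Show soluble inputs and recovered bait, identifying the doses used for comparison. Matching amounts rule out a simple shortage of the altered proteins.
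4. Subtract the empty-vector signal and express partner recovery relative to wild type for each independent transfection. This puts the size and consistency of the loss on record.
5. Include the folding profile and the binding of the second partner. These support reading the failure as loss of the domain, because they argue against general damage to the protein.
6. Name the cells, partner and readout in the conclusion. You measured association, so the sentence should be about association.

There is no disagreement between constructs to investigate, and no further cloning is needed. Write that the SH3 domain is required for co-immunoprecipitation of this partner in the transfected cells, and submit the report.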